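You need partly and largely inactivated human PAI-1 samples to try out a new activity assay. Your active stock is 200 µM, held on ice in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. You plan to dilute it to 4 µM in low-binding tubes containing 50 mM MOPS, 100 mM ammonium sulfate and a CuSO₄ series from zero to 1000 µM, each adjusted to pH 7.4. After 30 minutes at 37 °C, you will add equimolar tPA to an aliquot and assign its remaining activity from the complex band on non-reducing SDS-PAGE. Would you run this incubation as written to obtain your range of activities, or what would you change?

The gel records how much PAI-1 traps tPA in an SDS-stable complex, whereas you want to know how much was active when the incubation ended. These should agree well, because each active molecule can capture one protease, and at micromolar concentrations it does so within seconds. Latent PAI-1 stays free, and any that acts as a substrate is cleaved, so neither is counted. Equimolar tPA is enough, since less than all of your PAI-1 will be active.

Next, consider whether the tubes will really differ. PAI-1 slips into its latent form unaided, with a half-life of one to two hours at 37 °C, so the copper-free tube should keep roughly three quarters of its starting activity. Copper speeds this conversion considerably. Thirty minutes therefore leaves a mostly active sample at one end while allowing extensive loss at the other.

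The copper you add is not all free, because ammonia from the ammonium sulfate binds some of it. That helps keep it dissolved, while MOPS binds very little. You are assigning activity by measurement, so you do not need to know the free concentration. Copper sulfate could also acidify the mixture, but you have adjusted each solution, and the fiftyfold dilution adds only a little stock buffer, equally to every tube.

Could the band fade for a misleading reason? Copper can promote disulfide cross-linking, which would matter on a non-reducing gel, but mature human PAI-1 has no cysteines. Copper also travels with the aliquot into the tPA reaction, but capture is so fast that even considerable slowing would barely alter the final band. Loss to the walls should be small at 4 µM in low-binding tubes.

Run the incubation as written. I am fairly confident that it will give you a useful range, from mostly active without copper to largely inactive at the higher concentrations.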